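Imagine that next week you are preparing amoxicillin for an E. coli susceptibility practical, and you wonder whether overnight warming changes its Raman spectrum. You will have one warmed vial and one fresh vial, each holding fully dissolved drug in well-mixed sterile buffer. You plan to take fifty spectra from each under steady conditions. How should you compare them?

Average each vial's spectra and take the difference, after subtracting the buffer background. You would think twice if each spectrum came from a different bacterium. In a susceptible laboratory E. coli strain, amoxicillin shifts individual cells in contrary directions and leaves others as they were, so the mean undersells the effect.

But your vials hold uniform solutions. Every reading samples the same mixture, so there are no distinct responders to cancel. Averaging fifty readings cuts independent noise about sevenfold. Go ahead and compare the two means.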